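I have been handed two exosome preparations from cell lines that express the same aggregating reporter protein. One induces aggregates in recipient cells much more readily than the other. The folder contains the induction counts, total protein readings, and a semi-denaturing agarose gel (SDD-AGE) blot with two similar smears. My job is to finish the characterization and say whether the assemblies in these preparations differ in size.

The only size measurement here was made after adding SDS. That leaves just the resistant assemblies, and agarose barely separates small oligomers, so matching smears could hide a large difference. A filter trap would favor big aggregates too. I need to cross-link the subunits before they meet detergent.

I will resuspend intact exosomes in PBS, since Tris would consume the cross-linker, and match them by reporter content, whose share of total protein can vary severalfold. To 10 µL I will add 5 µL of fresh 0.015% glutaraldehyde, giving 0.005%. After 15 minutes at 37°C, I will quench with 1 µL of 1 M Tris-HCl, pH 8. Only then will I denature in SDS sample buffer, run a 4–12% Bis-Tris gel, wet-transfer to PVDF, and immunoblot, keeping the gel top for large multimers.

Apparent band mass divided by apparent monomer mass estimates subunit number. I will compare the fractions of lane signal in monomer, discrete oligomers, and larger material across independent preparations.

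What I most need to request is a line expressing only soluble reporter, so that I can cross-link both its lysate and its exosomes. The lysate should stay monomeric, and I will titrate glutaraldehyde to keep it so while revealing oligomers in the test samples. Those control exosomes may still smear, possibly from tight packing. Without that lane, I could mistake a smear for aggregation.

Untreated aliquots will verify loading, and I will probe for a vesicle marker. I will sonicate another aliquot before cross-linking, because persisting bands argue against a confinement artifact. I will also cross-link donor lysates at 10 µg total protein, though they can match even when exosomes differ.

My sizes will be comparative, since incomplete linking understates them, partners shift bands, and long polymers stay unresolved. Evidence that small oligomers seed better is thin, so I will count particles before suggesting it.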